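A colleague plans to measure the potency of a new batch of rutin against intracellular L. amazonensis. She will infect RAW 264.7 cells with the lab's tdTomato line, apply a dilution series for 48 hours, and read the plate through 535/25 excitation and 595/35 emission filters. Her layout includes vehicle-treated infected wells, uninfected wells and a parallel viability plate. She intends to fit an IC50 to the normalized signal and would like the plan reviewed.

Rutin is a glycoside, and that settles the choice of readout. The flavonols known to spoil this assay are the aglycones galangin, fisetin and morin. At tens of micromolar they lift the background in infected macrophage cultures until the dose response is lost, so their potency has to come from counting stained amastigotes.

Rutin gives no detectable background with the parasite, host line and filters she will use, and its fluorescence IC50 is similar to the one obtained by microscopy. Belonging to the flavonol family is no reason to move it onto slides.

She should subtract the ordinary signal of the uninfected wells, express each treated well as percent inhibition relative to the infected vehicle controls, and fit the curve by nonlinear regression. If inhibition stays below half, she should give the IC50 as greater than her highest concentration. The viability plate should cover the same 48 hours, so that she can quote selectivity as CC50/IC50.

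The plan is sound, and she can run it on the plate reader as written.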